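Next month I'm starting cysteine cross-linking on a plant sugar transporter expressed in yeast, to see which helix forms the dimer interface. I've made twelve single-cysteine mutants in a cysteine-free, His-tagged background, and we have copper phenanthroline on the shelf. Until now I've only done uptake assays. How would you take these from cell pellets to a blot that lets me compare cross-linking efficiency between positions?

I'd cross-link in crude membranes and compare dimer fractions on nonreducing anti-His blots.

1. Bead-beat about 50 OD units of cells in cold 50 mM HEPES pH 7.4, 150 mM NaCl and protease inhibitors, without DTT or EDTA.
2. Clear at 3,000 g for five minutes, pellet membranes at 100,000 g for 45 minutes, and resuspend at 1 mg/mL.
3. Add fresh reagent to 0.3 mM copper and 0.9 mM phenanthroline for ten minutes at room temperature. Pilot 1 to 30 minutes first, since saturation hides differences.
4. Stop with 10 mM EDTA and 20 mM N-ethylmaleimide for ten minutes, preventing further cross-linking in SDS.
5. Warm in nonreducing sample buffer at 37 °C for 15 minutes. Boiling aggregates transporters.
6. Run 10 to 20 µg on an 8% gel, wet-transfer to PVDF and image without saturation. Expect monomer to run below its predicted mass.
7. Calculate dimer divided by dimer plus monomer across three independent preparations.

Include the cysteine-free background, untreated membranes and an aliquot reduced with 100 mM DTT, spaced away from other lanes. Use your uptake assay to confirm that each mutant works.

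Peaks every three or four residues suggest an interface. If lipid-buried positions react poorly, try iodine before ruling them out.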